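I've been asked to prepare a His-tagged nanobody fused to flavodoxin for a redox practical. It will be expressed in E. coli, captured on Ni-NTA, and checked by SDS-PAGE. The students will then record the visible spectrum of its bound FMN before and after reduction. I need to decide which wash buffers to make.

A nanobody headed for spectroscopy makes me think of the yellow pigment that can follow nanobodies secreted by methanol-induced Pichia, and of the 1% LDAO detergent wash that removes it on the resin. But this fusion comes from E. coli and never meets a Pichia culture. I expect it to be yellow because of its own FMN, which is exactly what the students are meant to measure. That gives me no reason to add detergent. I'll make the normal 20 mM imidazole wash and 300 mM elution buffers and purify as usual.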